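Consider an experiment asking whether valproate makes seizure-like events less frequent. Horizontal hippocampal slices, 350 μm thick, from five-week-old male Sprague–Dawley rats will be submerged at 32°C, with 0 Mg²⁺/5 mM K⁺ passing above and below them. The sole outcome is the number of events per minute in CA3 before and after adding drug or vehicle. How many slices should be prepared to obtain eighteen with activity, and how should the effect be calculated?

These events arise because removing magnesium unblocks NMDA receptors while raised potassium brings neurons closer to threshold. The recurrent CA3 network then fires trains of bursts with little DC shift.

The choice of rats would be a problem if the outcome were spontaneous spreading depolarization, which they seldom or never produce within an hour under these conditions. That would call for mice under dual flow. Here only seizure-like events count, and about three quarters of such rat slices produce them, so the ordinary calculation applies.

If each slice becomes active with probability p, then N slices yield Np active ones on average. Setting Np = 18 gives N = 18/0.75 = 24.

An active slice with k events in t minutes has frequency f = k/t. Dividing its treatment frequency by its baseline frequency gives a ratio R that adjusts for its starting activity. Activity can also drift with time, so compare R between valproate and vehicle, accounting for slices from the same animal. Keep the rats, and prepare 24 slices plus a few spares.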